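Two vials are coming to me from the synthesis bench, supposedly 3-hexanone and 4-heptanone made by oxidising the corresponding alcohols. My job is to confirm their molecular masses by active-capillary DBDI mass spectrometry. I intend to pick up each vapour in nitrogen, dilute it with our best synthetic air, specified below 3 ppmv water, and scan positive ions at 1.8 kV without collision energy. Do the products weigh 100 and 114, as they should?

A quick run could make me reject two perfectly good products. In air this dry, small ketones give mostly fragments, so I could find little at m/z 101 or 115 and blame the synthesis. The likely culprit is N₂H⁺, which is present in the dry discharge and may protonate them with enough excess energy to break them. Leaving collision energy off won't prevent the fragmentation.

I need water in the carrier. I'll bubble 850 sccm of the air through pure water, keep the total flow near 1100 sccm, and wait at least 8 minutes. Then I'll scan a blank and authentic 2-hexanone from m/z 10. To check our own source, I'll go humid, dry and humid again with the settings fixed, looking for m/z 101 to give way to 45 and 55 and then return.

Humid spectra should show mainly MH⁺, with hydrates and, if I load too much, proton-bound dimers. Those masses won't prove which isomer I have, but that wasn't the request. I'll judge both vials from humid scans only.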